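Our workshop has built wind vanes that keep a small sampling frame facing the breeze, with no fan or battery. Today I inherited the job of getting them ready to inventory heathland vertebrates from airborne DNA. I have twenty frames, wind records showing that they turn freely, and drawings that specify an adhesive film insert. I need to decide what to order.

I care about what amplifies, and tackiness doesn't promise that. Adhesive plate seals tend to produce stray PCR bands that survive kit changes and cleanup. I'll fit dry sterile cotton gauze and extract it whole with DNeasy Blood & Tissue, lysing for an hour without beads. That could roughly double my taxa relative to paraffin gauze, although a different kit could erase the gain. These vanes are untested, so I'll first run equal-sized cotton and paraffin inserts side by side, allocate kits randomly, and count wild taxa per insert.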